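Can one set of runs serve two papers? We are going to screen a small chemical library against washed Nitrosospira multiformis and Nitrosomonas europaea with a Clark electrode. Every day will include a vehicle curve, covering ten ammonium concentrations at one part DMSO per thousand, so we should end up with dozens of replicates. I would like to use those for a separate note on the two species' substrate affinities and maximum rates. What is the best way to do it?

Base the note on curves without DMSO unless you can show that the vehicle makes an acceptably small difference. Your dose, 0.1%, pulls both apparent Km and Vmax down by approximately one third in these two species. They would appear to have higher affinity and lower capacity than they do, and dozens of replicates would only make the biased estimates more precise.

You would not spot this in the residuals, since the Michaelis–Menten equation still fits well. Vmax/Km also stays nearly constant. Nor can you simply multiply by 1.5, because findings are inconsistent from one laboratory to another.

Check it this way for each species. Begin by choosing the margin of error your note can live with. Prepare several independently grown cultures, and give half of each washed suspension the vehicle and the other half none. At the same pH and temperature, run both halves through an ammonium range that reaches saturation. A spot check at low ammonium would miss the effect.

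Next, fit every curve and calculate the percentage change for each culture as 100 × (vehicle value − solvent-free value)/solvent-free value. Do this once for Km and once for Vmax, and put a confidence interval on each mean change. The vehicle passes only if both intervals are contained in your margin. A p-value above your threshold does not show that, and inconclusively wide intervals call for more cultures.

If you want to explore dose dependence, 0.05%, 0.1% and 0.2% make a practical series, but none is known to be safe.

Keep the daily vehicle curves for the screening paper, where they are the correct comparator for library compounds, and label their parameters as measured in DMSO. Reuse them in the note for a species that passes on both counts, and use solvent-free curves for any that does not.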